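Catalogues of imprinting regions are meant to tell geneticists where to measure the DNA methylation inherited from one parent. Their coordinates can split or truncate the real region, however, so an analysis that obeys them exactly can omit informative sites and understate methylation loss.

Planetary scientists sort ice grains partly by a sodium line that some of their spectra start too late to capture. Chloride-rich grains remain recognisable as salty from other peaks, while phosphate-rich ones probably drop out. Each definition fits most cases and can erase a particular minority.

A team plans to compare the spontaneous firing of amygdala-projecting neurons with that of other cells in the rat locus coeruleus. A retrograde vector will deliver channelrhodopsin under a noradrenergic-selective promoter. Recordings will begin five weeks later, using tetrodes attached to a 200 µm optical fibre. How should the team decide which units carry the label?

This also requires a definition of membership, and one drawn from the clearest members will miss the faint ones. The customary definition is an immediate, precisely timed spike after a flash. That signature, like the sodium line, can be missing from real cases: retrograde labelling supplies little current, and a weakly driven cell may need 50 ms to fire. Perhaps a third to a half of light-excited units would be discarded or placed in the comparison group.

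Widening the boundary needs biological justification, since late spikes in cortex can come through synapses. Here, activated noradrenergic cells appear to suppress their unlabelled neighbours. Findings vary among laboratories, so check in slices that unlabelled cells are not excited, and stain to confirm selective expression.

With that established, let long pulses decide. Give ten to twenty 1 s pulses of blue light, about 20 mW, at 15–20 s intervals. Accept units with a consistent rise over the preceding second (p < 0.01) and matching evoked and spontaneous waveforms, even if brief flashes never make them fire.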